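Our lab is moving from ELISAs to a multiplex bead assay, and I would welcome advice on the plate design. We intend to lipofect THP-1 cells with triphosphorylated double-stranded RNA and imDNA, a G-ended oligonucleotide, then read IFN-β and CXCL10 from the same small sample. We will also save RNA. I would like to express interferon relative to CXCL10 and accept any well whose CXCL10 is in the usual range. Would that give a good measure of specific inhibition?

A normal CXCL10 concentration can come from cells that have largely stopped making protein. In THP-1 cells given your RNA and imDNA, CXCL10 mRNA remains on polysomes during a global shutdown that suppresses IFN-β, and viability falls. How it escapes is not known. Beads measure the same secreted proteins as an ELISA, so your rule would accept damaged wells and your ratio would make them look specifically inhibited.

Report the two concentrations separately, and add a matched plate for MTT at 20 hours. Use your saved RNA to measure IFNB1.

If the bead signal for interferon drops but the transcript does not, test protein synthesis itself. Six hours after lipofection, expose cells to 1 µg/ml puromycin for 10 minutes. Blot for puromycin, with total protein staining as the loading reference. Your lanes should cover untreated cells, RNA with imDNA, RNA with a T-ended control, and cycloheximide as a known shutdown.

Keep the CXCL10 bead for measuring CXCL10 release, and base your judgement of cell health on viability and puromycin incorporation.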